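Dear colleague,

A microbiologist would take it for granted that diluting yeast in saline changes only their concentration. Yet mutants that cannot make the sugar trehalose die in that step, probably from osmotic shock, and the missing colonies make the culture seem less alive than it was. A routine that ordinary cells tolerate can be a serious insult to others.

I thought of this on reading your proposal.

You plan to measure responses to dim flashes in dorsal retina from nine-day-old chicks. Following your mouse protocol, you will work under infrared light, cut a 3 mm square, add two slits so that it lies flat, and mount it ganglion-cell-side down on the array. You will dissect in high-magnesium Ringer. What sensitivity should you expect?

You too are carrying a familiar handling step over to cells that may take it differently, and whatever it provokes will be entered in your notebook as biology. Your cuts correspond to the dilution, and the chick to the fragile strain. In bird retina, slight injury can release spreading depression, a wave that suppresses responses far from its origin. Expect some pieces to respond weakly or not at all, tempting you to call the retina insensitive. I cannot say how many.

The yeast can be given a gentler solution, but your magnesium is not enough, because corners tend to start waves despite it. That comes from bench observation, and I would act on it. Leave out the slits, find an area that has never folded, and cut a smoothly rounded piece 2–3 mm across. If avoiding a fold makes it smaller, take the smaller piece.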